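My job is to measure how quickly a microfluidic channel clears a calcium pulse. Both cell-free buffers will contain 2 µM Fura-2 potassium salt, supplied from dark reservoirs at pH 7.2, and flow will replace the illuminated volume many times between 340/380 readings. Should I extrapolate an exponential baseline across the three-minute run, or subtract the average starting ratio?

Incomplete cleavage of the dye's ester groups is the familiar worry, but the salt has none.

What gives me pause is dividing by something that might dwindle at its own pace. Certain inhibitors deplete total AKT protein, for unknown reasons, so its phosphorylated fraction rises misleadingly on blots.

In cells, the same Fura-2 stays under the lamp, its two signals can decay unequally, and recovery times need correcting with a curve fitted before the stimulus. That requires fading to accumulate from frame to frame. In my channel, exposed dye leaves, and the last reading uses dye as fresh as the first. I'll subtract the average starting ratio and measure the washout directly.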